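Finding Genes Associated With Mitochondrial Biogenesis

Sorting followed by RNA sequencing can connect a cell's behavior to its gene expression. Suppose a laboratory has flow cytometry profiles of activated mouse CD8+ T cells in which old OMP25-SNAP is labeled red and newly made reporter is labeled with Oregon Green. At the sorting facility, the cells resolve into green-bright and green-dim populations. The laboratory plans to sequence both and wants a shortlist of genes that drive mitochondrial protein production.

The usual approach is to rest the cells warm to release dye and then sort on green, but this partly sorts them by clearance. Nearly all label initially. Autophagy then dims a subset, producing a distinct population by about two hours at 37°C. Genes associated with turnover would enter the shortlist as apparent regulators of production, although every cell had waited equally long.

To sort for synthesis, wash two or three times in cold buffer, omit the rest and sort immediately with chilled samples. Compare cells of the same division number, and confirm that signal exceeds tag-negative and freshly blocked controls. Even this reading includes some earlier turnover.

Before sequencing, check what the gates represent. Incubate freshly labeled aliquots at 37°C with 20 nM bafilomycin A or vehicle for 30, 60 and 120 minutes. Subtract time-matched tag-negative medians and divide by the corrected starting signal to obtain retention. A dim population that emerges late and shrinks with bafilomycin reflects clearance. To study that trait, perform a separate sort after a deliberate rest of at least two hours.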